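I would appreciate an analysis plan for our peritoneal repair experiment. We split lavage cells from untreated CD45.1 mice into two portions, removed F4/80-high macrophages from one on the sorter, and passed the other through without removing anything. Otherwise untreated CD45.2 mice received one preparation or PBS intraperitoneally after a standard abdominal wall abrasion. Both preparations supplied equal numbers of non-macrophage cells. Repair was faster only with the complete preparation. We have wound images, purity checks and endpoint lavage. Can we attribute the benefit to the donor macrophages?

Yes, provided the direct comparison between the two cell preparations holds up. Your design tests whether the benefit of the transfer depends on its macrophages.

Attribution becomes difficult when cavity macrophages are removed by injecting clodronate liposomes. Even low doses escape into blood and kill most Kupffer cells, and omental macrophages appear partly affected. Later refilling can make those tissues look untouched. You removed the cells on a sorter, and neither donors nor recipients received a depleting drug. That source of confusion is absent, so use the standard analysis.

1. Review the purity checks. Confirm that macrophage removal was thorough and that the remaining cells had similar viability and composition in both preparations.
2. Have someone unaware of group assignments measure the unrepaired area in each image, using one rule throughout. Average multiple fields to obtain one value per recipient.
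3. Compare the complete preparation directly with the macrophage-depleted preparation. Include sorting day as a blocking factor if you used several batches, and report the difference with its confidence interval. One group differing from PBS while the other does not is insufficient by itself.
4. Use the PBS group to estimate background repair and any benefit from the remaining cells, adjusting for the additional comparisons.
5. Count CD45.1-positive macrophages in endpoint lavage. They should be scarce in recipients of the depleted preparation. Low recovery in the other group need not mean failed transfer, since macrophages can adhere to injured surfaces.
6. Plot every recipient and mark its donor batch, so readers can see whether the effect is consistent.

If the complete preparation performs better, conclude that donor cavity macrophages are required for the full benefit of the transfer. You do not need a liver time course or Kupffer cell fate mapping to support that statement.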